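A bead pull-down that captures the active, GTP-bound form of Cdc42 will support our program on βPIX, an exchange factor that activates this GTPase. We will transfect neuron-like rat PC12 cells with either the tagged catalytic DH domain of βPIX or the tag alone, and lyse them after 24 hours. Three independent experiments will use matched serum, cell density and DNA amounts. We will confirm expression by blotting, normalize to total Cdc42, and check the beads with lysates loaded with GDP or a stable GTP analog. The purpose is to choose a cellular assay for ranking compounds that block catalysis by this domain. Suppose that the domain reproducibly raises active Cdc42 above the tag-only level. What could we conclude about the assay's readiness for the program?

A reproducible rise would show that expressing the domain increases the active Cdc42 you recover. Matched serum and density make culture differences an unlikely explanation, normalization covers changes in Cdc42 abundance, and the nucleotide controls show that the beads discriminate properly. Exchange or hydrolysis could continue after lysis, but dilution and the usual cold, magnesium-rich buffer should limit both.

Ranking inhibitors requires something more, namely that the rise depends on the domain's own catalysis. The isolated βPIX DH domain is a weak exchange factor, and your construct lacks the regions that normally position it and connect it to partners. Meanwhile, the cells have 24 hours to respond to an abundant protein fragment. Their active Cdc42 reflects a running balance between many endogenous exchange factors and the proteins that stimulate GTP hydrolysis. By occupying binding partners, disturbing related GTPases or provoking stress, the fragment could shift that balance without catalyzing much exchange itself. When only a small fraction of Cdc42 is active, halving its inactivation rate raises the signal about as much as doubling activation. The tag alone cannot separate these routes, and an indirect effect would repeat just as faithfully across three experiments.

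That would matter greatly for your compounds. If only a quarter of the increase were catalytic, a perfect catalytic blocker might remove just that quarter, which is easily lost in blot variation. A compound that reduced expression or dampened the cell's signaling could then rank above it.

The assay would therefore be promising, but not yet ready. I am sure the present controls leave the mechanism open, and I consider an indirect rise a serious possibility. Compare the domain at matched expression with a catalytically disabled mutant, using purified proteins to confirm that the mutant stays folded and loses exchange activity. Adopt the assay only if the mutant leaves active Cdc42 near the tag-only level, with a gap wide enough to resolve partial inhibition.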